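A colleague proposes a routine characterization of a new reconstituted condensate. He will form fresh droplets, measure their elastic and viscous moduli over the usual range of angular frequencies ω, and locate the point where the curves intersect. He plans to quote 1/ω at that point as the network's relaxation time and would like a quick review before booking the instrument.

Measured moduli sum the contributions of every relaxing mode, each with viscosity ηᵢ and time τᵢ: G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²). With two times separated at least fivefold, his number leans toward the shorter once the fast mode's viscosity passes roughly a quarter of the other's. Some condensates do exactly this.

He should fit both curves with one term and with two. If two do distinctly better and give a well-constrained slow time far beyond his intersection value, he should quote that slow time with its uncertainty.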